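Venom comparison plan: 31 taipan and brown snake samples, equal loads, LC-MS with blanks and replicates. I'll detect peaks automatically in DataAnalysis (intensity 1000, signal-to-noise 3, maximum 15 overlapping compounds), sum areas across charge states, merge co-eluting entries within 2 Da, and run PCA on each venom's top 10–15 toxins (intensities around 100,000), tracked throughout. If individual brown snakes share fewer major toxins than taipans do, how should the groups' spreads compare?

PCA places venoms according to their toxin abundances, so samples with the same major toxins in similar proportions sit together, while those dominated by different toxins sit apart. Could automatic peak picking distort that pattern? Its misses mostly fall near the detection threshold, and these toxins are roughly 100 times above it. Modest integration errors, which the replicates will reveal, are small beside a toxin being dominant in one snake and nearly absent in another.

The brown snakes should therefore spread more widely across the score plot, with the taipans forming a tighter cluster. The loadings will identify which toxins pull individual brown snakes apart.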